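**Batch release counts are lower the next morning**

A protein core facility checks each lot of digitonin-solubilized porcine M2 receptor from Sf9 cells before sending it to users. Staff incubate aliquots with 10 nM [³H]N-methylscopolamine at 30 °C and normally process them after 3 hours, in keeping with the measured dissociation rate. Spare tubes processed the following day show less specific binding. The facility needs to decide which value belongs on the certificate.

**Likely cause.** The routine reading is probably too high. This type of extract overshoots at approximately 20 minutes, then declines to a plateau spanning 9 to 21 hours. Slow conversion of sites to lower affinity appears responsible, and a clean dissociation curve gives no warning of it. Reading earlier to avoid spoilage makes the error worse.

**Check.** Incubate aliquots with 2, 10, and 80 nM radioligand. Sample repeatedly within the first hour, then at 3, 6, 9, 15, and 21 hours. Specific binding that stabilizes above zero supports redistribution. If it keeps falling, investigate inactivation. To distinguish an unstable subpopulation, add saturating radioligand late, since weakened sites should refill and dead ones will not.

**Remedy.** Move the release assay to about 15 hours once all three concentrations are steady there. Run a separate saturation curve and verify that the plateau values lie on it. Certify Kd and Bmax from that curve, because 10 nM occupies only about half the sites at equilibrium. State the time, temperature, and radioligand, as capacity can differ between radioligands.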